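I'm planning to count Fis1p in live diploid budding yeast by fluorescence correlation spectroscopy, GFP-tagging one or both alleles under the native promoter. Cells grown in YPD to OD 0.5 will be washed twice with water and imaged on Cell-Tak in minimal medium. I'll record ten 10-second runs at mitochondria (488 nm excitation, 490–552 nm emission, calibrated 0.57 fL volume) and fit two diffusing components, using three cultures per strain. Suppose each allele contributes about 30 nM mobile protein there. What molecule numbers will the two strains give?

FCS reports the mean number of mobile fluorescent particles in the detection volume, which is concentration multiplied by volume and Avogadro's number. For one tagged allele, that is 30 × 10⁻⁹ mol/L × 0.57 × 10⁻¹⁵ L × 6.02 × 10²³ per mole, or about 10.3. Tagging both alleles makes 60 nM visible and doubles this. The two fitted components divide the total into faster and slower populations, assuming the tagged molecules move independently.

Could yeast autofluorescence be counted as extra molecules? Each species contributes to the correlation in proportion to its number times the square of its molecular brightness. Flavins and other endogenous emitters are much dimmer per molecule than GFP at these settings, so they mainly add steady background. Competing with GFP would take bright, moving particles, which are unlikely to be common in healthy log-phase cells. Washing and imaging in minimal medium also remove the fluorescent YPD. Steady background lowers the correlation amplitude, and the routine correction using untagged cells' count rate handles that.

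Both concentrations suit FCS well, with corrected amplitudes of roughly 0.10 and 0.05 if 0.57 fL is your effective volume. Individual cells will scatter around the strain means.

Expect about 10 mobile Fis1p-GFP molecules per detection volume at mitochondria with one allele tagged, and about 20 to 21 with both tagged.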